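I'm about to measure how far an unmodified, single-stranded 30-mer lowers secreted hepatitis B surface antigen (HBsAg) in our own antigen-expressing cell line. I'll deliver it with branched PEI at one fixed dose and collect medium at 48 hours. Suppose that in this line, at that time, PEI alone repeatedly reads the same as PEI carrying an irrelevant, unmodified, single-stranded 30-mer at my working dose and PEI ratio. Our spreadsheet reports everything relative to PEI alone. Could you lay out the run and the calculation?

Keep PEI alone as your baseline, because the agreement you describe between those two controls is what justifies it.

The concern with this kind of experiment is that PEI and short DNA can lower HBsAg together when neither does separately. In HepAD38 cells, branched PEI carrying unmodified, non-targeting DNA of 30–40 nucleotides takes away about half the signal, and PEI complexes lower it in other hepatitis B models too. The way to check a different set-up is to compare carrier alone with a non-targeting complex matched in length, strandedness, chemistry, dose and carrier ratio. Your irrelevant 30-mer meets every one of those conditions, in your cells and at your collection time. With no drop there, you have nothing to correct.

1. Plate the cells evenly, allowing replicate wells for PEI alone, the targeting complex and your irrelevant 30-mer as the routine negative control.
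2. Make up the complexes at your working dose and ratio, and give the baseline wells an equal amount of PEI.
3. Add all the mixtures in one session, and handle the medium identically across the plate.
4. Harvest at 48 hours and assess viability, so that loss of cells is not read as knockdown.
5. Assay the samples together, and convert signals to concentrations within the range of your standards.
6. Calculate percent reduction as 100 × (1 − T/P), where T is mean HBsAg with the targeting complex and P is mean HBsAg with PEI alone.
7. Repeat on separate days, and report the average reduction and its spread, showing the irrelevant strand alongside.

Do not subtract an allowance borrowed from HepAD38 cells, since that would understate whatever your sequence achieves. Go ahead with the PEI you have, and leave the spreadsheet as it is.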